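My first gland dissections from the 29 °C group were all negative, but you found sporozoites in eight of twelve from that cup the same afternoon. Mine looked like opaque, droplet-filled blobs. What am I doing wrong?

You're most likely collecting fat body, which is opaque and full of droplets, and missing the glands. Eight positives in twelve from the same cup makes a true run of negatives unlikely. The glands are much smaller, clear and glassy, and each has three finger-like lobes with a fine central duct.

For your next attempt:

- Chill a few females, remove the legs and wings, and lay one on her side in a small drop of PBS.
- Work at about 30 to 40 times magnification, with angled light from below or a dark background, since bright top light hides the glands.
- Steady the thorax with one needle and slowly draw the head away with the other. The glands often trail out behind it.
- If the head comes away alone, gently press the front of the thorax, just above the forelegs, and look in what emerges.
- Move the glands to a fresh drop and confirm the lobes before adding a coverslip. Press lightly to rupture them.
- Examine at 400 times with phase contrast, or with the condenser diaphragm partly closed. Sporozoites are slender, slightly curved and about 10 to 15 micrometres long.

If you get clear lobes but still see nothing, the likely causes are too much light or unbroken glands. Look at a known positive slide on your microscope to tell which. If you can see those sporozoites, press your own preparation a little more and search around the torn edges. Keep the drop wet throughout, because drying glands quickly become unrecognisable.

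The quickest check is for me to look at your next few preparations before you squash them. Practise on ten or so uninfected females first, and if the head pull keeps failing, tease apart the front of the thorax instead.

Record that first set as "glands not recovered" so it doesn't drag down the 29 °C prevalence, and repeat it soon if any mosquitoes remain.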